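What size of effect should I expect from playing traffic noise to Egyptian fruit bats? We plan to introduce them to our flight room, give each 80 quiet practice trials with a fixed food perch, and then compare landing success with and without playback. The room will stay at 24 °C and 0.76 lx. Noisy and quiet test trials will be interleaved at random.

Best answer: People will warn you about appetite fading during a session, but random interleaving spreads that across both treatments. My concern is that your animals must build their baseline skill in surroundings designed for the eventual test. Finding out where something is can take much richer sensory input than returning to it.

Despite their sonar, these bats are highly visual, and probably learn a room's arrangement by sight. After 80 trials at 0.76 lx, few or none may be landing reliably. With quiet performance already poor, noise would have little room to lower it, so you could see a small effect or none and wrongly call traffic harmless. The true size isn't something I can predict.

The evidence comes from few animals, but it indicates that they can use a perch in light too dim for learning it readily. Let them discover the food at about 28 lx, then release them from varied spots until each succeeds on 80% of trials two days running. Drop to 0.76 lx without moving anything, and require the same score again, counting landings that follow repeated approaches. Replace your fixed 80 trials with those two passes, and only then switch on the playback.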